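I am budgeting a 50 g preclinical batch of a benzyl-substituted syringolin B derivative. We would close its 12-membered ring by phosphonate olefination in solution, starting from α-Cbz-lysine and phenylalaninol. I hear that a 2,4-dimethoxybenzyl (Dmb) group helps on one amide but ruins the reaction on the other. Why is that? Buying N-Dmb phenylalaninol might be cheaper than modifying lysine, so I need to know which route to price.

The reason has not been settled. Dmb on the phenylalaninol nitrogen could hinder access to the neighbouring aldehyde, or it could hold the chain in a shape unsuited to closure. Your budget need not depend on either idea, because the outcome for this precursor is known. That placement leaves unreacted aldehyde instead of the ring. Dmb on the lysine ε-nitrogen gives about 80%, around four times the yield without Dmb. No discount makes N-Dmb phenylalaninol a useful purchase here.

Cost these operations, which are usable as written but may leave room for process improvement.

1. Buy lysine with α-Cbz protection. Switching to Boc would roughly double the precursor needed, while Fmoc closes nearly as well as Cbz.
2. For ε-alkylation, allow 1.2–1.3 equivalents of 2,4-dimethoxybenzaldehyde and 1.1 of acetic acid, with NaBH₃CN in methanol overnight at 40 °C. Have your chemist specify the reductant quantity.
3. For the subsequent acylation in aqueous dioxane, allow 2 equivalents of diethylphosphonoacetyl imidazolide and 1 of Na₂CO₃.
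4. Coupling in dichloromethane consumes 1.2 equivalents each of ordinary phenylalaninol and PyAOP, plus 2.4 of diisopropylethylamine.
5. Oxidation takes 1.2 equivalents of Dess-Martin periodinane in dichloromethane for 90 minutes, then thiosulfate/bicarbonate washing and drying.
6. Closure requires a 2-hour addition of crude aldehyde to Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents), then a night at room temperature. At about 5 mM, budget 200 litres of THF per mole.
7. One 4-hour treatment with 9:1 TFA/thioanisole at 50 °C removes Dmb and Cbz. Schedule acid-labile side chains after it.

Each mole of ring then needs about 1.25 moles of aldehyde, against roughly 5 without Dmb, and cyclization solvent falls in proportion. Include the extra alkylation and its losses, and request quotations for the ε-Dmb route.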